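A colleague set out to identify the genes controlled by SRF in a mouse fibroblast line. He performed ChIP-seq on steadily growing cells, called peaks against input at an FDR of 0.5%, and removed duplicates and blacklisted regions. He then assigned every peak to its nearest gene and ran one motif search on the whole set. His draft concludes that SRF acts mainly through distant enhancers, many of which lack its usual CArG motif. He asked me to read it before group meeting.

Peak lists like this arise when a caller finds more reads in the immunoprecipitate than in input. True binding produces that excess, but so can nonspecific recovery that input fails to model, and a strict FDR does not separate the two. For a factor like SRF, which occupies open DNA, a quarter or more of calls may lie in closed regions and be largely unconfirmable. Because these are mostly distal, they could account for many of his motif-free enhancers.

I recommend redoing the assignments using only peaks whose best 250 bp window directly overlaps a DNase-sensitive region. A map from primary mouse fibroblasts would serve. He should report promoter and distal losses separately, taking promoters as within 500 bp of a start site, and search each surviving class for motifs.

Some excluded peaks may be real, and the benefit is less certain with deep, reproducible data. He can check by testing 10 to 15 random regions each from included peaks, excluded peaks, and peak-free open DNA in two independent ChIPs. Only the first group should commonly show twofold qPCR enrichment over negative controls.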